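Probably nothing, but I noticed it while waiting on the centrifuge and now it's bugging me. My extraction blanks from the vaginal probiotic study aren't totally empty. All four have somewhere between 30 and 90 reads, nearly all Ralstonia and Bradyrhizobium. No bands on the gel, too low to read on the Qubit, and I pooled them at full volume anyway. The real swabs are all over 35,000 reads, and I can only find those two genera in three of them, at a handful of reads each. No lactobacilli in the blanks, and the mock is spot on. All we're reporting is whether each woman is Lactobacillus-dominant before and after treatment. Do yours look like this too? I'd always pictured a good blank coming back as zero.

Those are good blanks, and it's normal for them to return a few reads. Ralstonia and Bradyrhizobium are classic reagent and water contaminants that show up when there's nothing else to amplify. Pooling at full volume was right, too, as it gave any contamination a fair chance to appear.

The worry for your study would be lactobacilli in the blanks, suggesting carryover from the swabs, and you have none. Your mock is accurate, and a handful of reads out of more than 35,000 won't affect a dominance call.

Carry on without re-extracting or filtering anything. Keep the blanks with the deposited data, and note in the methods that four extraction blanks gave 30 to 90 reads each, mainly common reagent contaminants, with no Lactobacillus detected.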